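Dear colleague,

A hasty reader of a blank biotin blot would declare the tagging enzyme AirID dead. Such enzymes are often checked by whether they tag themselves, but free AirID shows no band even when active, possibly because it lacks exposed lysines to receive the tag.

Plant biologists face something similar. An engineered kinase can greatly raise a membrane lipid in roots while the fluorescent sensor meant to gather on that membrane stays in the cytosol, for unresolved reasons. Each test demands a second event beyond the activity itself. Now to your plan.

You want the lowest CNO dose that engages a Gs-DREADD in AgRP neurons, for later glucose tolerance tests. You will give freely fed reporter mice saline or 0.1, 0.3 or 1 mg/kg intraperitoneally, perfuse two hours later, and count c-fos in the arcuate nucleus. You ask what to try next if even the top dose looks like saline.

Your count also depends on a later event, so it can stay blank while everything before it works. The receptor corresponds to the enzyme, and Fos induction to the self-tagging or the sensor's move. You could end up raising the dose needlessly or abandoning a good receptor.

In these neurons, Gs activation can phosphorylate CREB and drive days of feeding without detectable c-fos, whereas Gq induces c-fos without detectably raising phosphorylated CREB (pCREB). Nobody knows why, and the staining evidence is limited. Before changing the dose, stain spare sections for pCREB and calculate the percentage of reporter cells positive in each mouse. Add mice fasted for 20 hours as a staining control, and use the pCREB difference and scatter to size your dose comparison.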